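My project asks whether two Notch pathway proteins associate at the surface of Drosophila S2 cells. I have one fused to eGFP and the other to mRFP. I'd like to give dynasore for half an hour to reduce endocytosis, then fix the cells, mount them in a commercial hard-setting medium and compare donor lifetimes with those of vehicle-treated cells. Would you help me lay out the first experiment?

I would build it around RNAi against dynamin. Comparing dynasore with vehicle cannot, by itself, separate closer association from light introduced by the treatment. In rat MTLn3E cells carrying eGFP and TagRFP, fixed and set in Mowiol, dynasore gives a green and red haze and makes the donor lifetime appear about two thirds shorter. That looks like very strong FRET. Your species, acceptor and mountant are different, so take it as grounds for testing the drug before relying on it.

For that test, or for any other inhibitor, prepare bare wells, untransfected S2 cells and cells with just the eGFP fusion. Give half of each set the drug and half the vehicle. Collect unprocessed intensity images and lifetimes in both colours before fixation, and repeat once the mountant has set. Extra signal, or a faster decay without any acceptor, disqualifies the drug under that protocol.

For your first experiment, compare dynamin RNAi with control RNAi, confirm that uptake falls, and report E = 1 − τDA/τD, using the donor lifetimes with and without the red partner.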